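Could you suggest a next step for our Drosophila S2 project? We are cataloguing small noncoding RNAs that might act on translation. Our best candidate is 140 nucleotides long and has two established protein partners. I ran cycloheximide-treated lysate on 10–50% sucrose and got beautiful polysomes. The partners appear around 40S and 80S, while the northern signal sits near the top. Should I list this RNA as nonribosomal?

A gradient shows only the complexes that survive lysis and centrifugation. Your RNA has separated from its partners, so it may have fallen off ribosomes that themselves stayed intact.

Fix the cells first, and expect to need about 2% formaldehyde. The mild doses used for translation factors can leave a labile RNA looking free.

1. Keeping cycloheximide present, try 0, 0.5, 1, 2 and 3% methanol-free formaldehyde in serum-free medium for 10 minutes at room temperature.
2. Add glycine to 100 mM and wash in cold PBS.
3. Lyse in hypotonic detergent buffer and sonicate on ice, five times for 10 seconds. Fixed polysomes tolerate this.
4. Clear, filter and run the gradients. Digest fractions with proteinase K for an hour each at 42°C and 55°C before extracting RNA.
5. Divide target signal at 40S and heavier by its total. Choose the plateau, or the highest dose allowing efficient lysis, even though peaks broaden.

These conditions come from one RNA in one cell line, so let your S2 titration decide. Check that the partners follow the RNA while eIF3 stays at 40S, and confirm with an unfixed pulldown.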